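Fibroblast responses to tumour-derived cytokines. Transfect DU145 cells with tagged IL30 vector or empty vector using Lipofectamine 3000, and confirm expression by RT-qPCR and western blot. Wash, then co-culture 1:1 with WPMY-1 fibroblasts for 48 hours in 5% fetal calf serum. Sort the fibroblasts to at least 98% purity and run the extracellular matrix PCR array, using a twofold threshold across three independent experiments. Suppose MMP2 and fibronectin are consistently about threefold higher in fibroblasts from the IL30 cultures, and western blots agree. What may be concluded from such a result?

A 98% pure sort leaves up to 2% DU145 cells, whose transcripts would be counted as fibroblast RNA. To create a threefold rise, however, those cells would need roughly a hundred times the fibroblasts' expression per cell, and only in the IL30 cultures. That is implausible for MMP2 and fibronectin, which fibroblasts already make abundantly. With a matched empty-vector control, three consistent experiments and agreement at the protein level, the result stands. IL30 overexpression in DU145 cells increases MMP2 and fibronectin in co-cultured WPMY-1 fibroblasts, consistent with a shift towards matrix remodelling. This holds whether IL30 acts on the fibroblasts directly or through other tumour-cell signals, which the design does not distinguish.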